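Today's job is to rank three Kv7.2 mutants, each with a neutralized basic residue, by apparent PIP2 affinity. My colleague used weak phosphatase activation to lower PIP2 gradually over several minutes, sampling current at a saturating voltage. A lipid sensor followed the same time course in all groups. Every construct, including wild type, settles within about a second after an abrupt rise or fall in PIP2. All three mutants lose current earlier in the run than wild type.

Depletion can misorder affinities when a channel lags behind the changing lipid, because slow exchange then passes for tight binding. These channels settle in about a second and the decline takes minutes, so each is effectively at equilibrium throughout. Earlier loss therefore means that more PIP2 is needed. I will measure each cell's time to half of its starting current, compare the groups with confidence intervals, and assign the lowest apparent affinity to the earliest. All three rank below wild type, and the existing recordings are enough for the job.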